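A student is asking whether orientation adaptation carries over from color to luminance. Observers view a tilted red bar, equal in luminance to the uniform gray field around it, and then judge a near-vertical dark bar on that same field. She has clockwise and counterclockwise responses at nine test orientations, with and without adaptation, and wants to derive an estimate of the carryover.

Suppose observers answer "clockwise" when orientation x plus logistic noise exceeds a criterion b. Then P(clockwise) = 1/(1 + exp(−a(x − b))), where a reflects precision. Adaptation displaces b by an amount that depends on shared orientation coding and partly on background similarity. If an adaptor's surrounding texture disappears at test, the displacement can shrink, and the test needs that texture added. Here both bars occupy the same uniform field, so no mismatch enters. Keep the gray, fit both curves, and estimate transfer as adapted b minus unadapted b.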